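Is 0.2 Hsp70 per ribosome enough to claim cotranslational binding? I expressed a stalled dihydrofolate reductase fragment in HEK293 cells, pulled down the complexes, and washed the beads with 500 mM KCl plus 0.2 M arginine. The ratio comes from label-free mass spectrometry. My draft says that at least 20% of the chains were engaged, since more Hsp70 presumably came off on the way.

**Best answer:** Find out what Hsp70 touches first. Crosslink with DSBU in arginine-free buffer, then search against the chain, every ribosomal protein and co-purifying factors. Such washing can dislodge the 40S, apparently offering Hsp70 new sites on interface proteins such as eL24, so 20% may overstate chain binding.

Check for depleted small-subunit proteins, and compare unfolded and folded chain lengths. If occupancy stays flat and Hsp70 links only to the ribosome, while the chain crosslinks elsewhere, report probable background. Whether Hsp70 engages your chain inside cells would remain an open question.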